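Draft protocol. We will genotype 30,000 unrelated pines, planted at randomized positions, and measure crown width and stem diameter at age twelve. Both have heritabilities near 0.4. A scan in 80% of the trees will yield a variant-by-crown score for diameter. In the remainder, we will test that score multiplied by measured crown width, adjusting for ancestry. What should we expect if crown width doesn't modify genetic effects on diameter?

Comments. The usual fear in a field trial is that good genotypes occupy good soil, but randomized planting deals with that.

More troublesome is that the supposed modifier develops alongside the response, and either could influence the other. If the response helps to shape an input, a regression can find the response on both sides of its equation and report the match as an effect.

Suppose that stem size changes how a genetic value, g, affects branching. Crown width then includes g × diameter, the scan recovers g's variants, and the tested product includes roughly g² × diameter. Its coefficient could thus be positive even though crowns modify nothing. Neither robust standard errors nor a second plantation would remove this bias.

Whether these pines behave that way is unknown, so you can't count on a null result. Put the crown's additive polygenic score in the product, since it doesn't carry the reversed term.

1. Add an additive discovery scan for crown width, and confirm that its score predicts width in the remaining trees.
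2. Standardize the scores and test interaction score × crown score. Retain measured width, the interaction score, the additive diameter score and ancestry in the model.
3. Exchange the traits, repeat both scans and the test, and correct for both directions.
4. Simulate null and one-way interactions on these genotypes, with and without crown-dependent residual variance. Check that false positives stay near 5% and that both directions have useful power.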